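How can a tissue lose its whole surface and still pass a viability test? Frozen cartilage microtissues thawed straight into serum-free medium can lose their outer cells, probably through the abrupt drop in surrounding protein. The living interior holds most of the cells, so the percentage alive stays high.

A plant can mislead similarly. Arabidopsis given extra copies of its own thiamin genes may show normal transcript totals while accumulating the vitamin. The native copies are probably turned down, and the assay counts both sources together. In each case, the part that changed has no measurement of its own.

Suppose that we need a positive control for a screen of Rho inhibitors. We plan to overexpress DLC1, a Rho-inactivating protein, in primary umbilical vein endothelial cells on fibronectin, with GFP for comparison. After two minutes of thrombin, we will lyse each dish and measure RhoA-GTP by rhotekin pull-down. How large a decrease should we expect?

Lysis merges every compartment into one sample, although an adhesion-associated regulator need not act in all of them. Whatever stays unchanged will then water down a local effect. The membrane against the dish corresponds to the microtissue's surface, and the remaining cell to its interior. No compensating change, like that suspected in the plants, is needed. Expect little or no decrease, and a working control that appears to have failed.

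In these cells, DLC1 can block thrombin-induced Rho activation at the basal membrane without lowering total RhoA-GTP. To use it as a control, coexpress dT-2xrGBD, a sensor that moves to endogenous active Rho, and image the cells on coated glass by total internal reflection fluorescence (TIRF). Record every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Divide each cell's background-subtracted footprint intensity by its prestimulus mean. At 2 minutes, GFP cells should have risen while DLC1 cells stay nearly flat.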